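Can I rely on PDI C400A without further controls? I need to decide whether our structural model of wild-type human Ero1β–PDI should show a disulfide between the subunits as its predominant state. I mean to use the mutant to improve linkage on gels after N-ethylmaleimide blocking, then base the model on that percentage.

You can rely on the increase, yes. With either human Ero1 isoform, C400A produces mostly linked complex, near 90% compared with about 15% for wild type. You cannot transfer that percentage to your model. Most folded wild-type complexes probably do carry the bond, but the mutant might be trapping a passing intermediate.

Run identically blocked wild type beside it to set the lower limit, plus a reduced lane, which shows only the partner ratio. Give all three numbers, and model both states, presenting the bonded one as your favored hypothesis.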